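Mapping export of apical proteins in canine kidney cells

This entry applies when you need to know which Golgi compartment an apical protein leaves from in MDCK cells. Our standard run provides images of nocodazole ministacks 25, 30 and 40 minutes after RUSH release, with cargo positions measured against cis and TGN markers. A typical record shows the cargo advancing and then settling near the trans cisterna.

A fluorescence position averages every pool present, so cis arrivals plus TGN cargo can look trans. Before inferring TGN bypass, do the following.

1. Chase for 60 minutes or longer, because emptying the ER lets the cis pool drain.
2. Examine plateau samples by immunogold electron microscopy, which separates the pools.
3. Blot cells and medium using a soluble furin-site version, since cleavage largely confined to secreted protein supports TGN transit.

Accept transit when these agree. Evidence is mainly from HeLa cells and laboratories report mixed results, so verify it in MDCK.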